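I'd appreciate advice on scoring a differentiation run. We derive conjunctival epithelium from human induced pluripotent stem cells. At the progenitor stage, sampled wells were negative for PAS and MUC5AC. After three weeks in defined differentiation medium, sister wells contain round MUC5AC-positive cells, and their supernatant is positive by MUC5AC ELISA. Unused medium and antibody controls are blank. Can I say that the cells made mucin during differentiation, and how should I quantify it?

Hastily dismissing this signal as leftover mucin would throw away a sound result. That concern belongs to donor outgrowths, whose goblet cells arrive loaded and can keep staining and secreting after transcription stops. Your progenitors started without MUC5AC, so the mucin was made during differentiation, and you can say so.

Proceed with ordinary scoring. Count positive cells as a fraction of nuclei in randomly chosen fields. Read the ELISA against its standard curve, normalize to collection time and cell protein, and repeat across independent differentiations.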